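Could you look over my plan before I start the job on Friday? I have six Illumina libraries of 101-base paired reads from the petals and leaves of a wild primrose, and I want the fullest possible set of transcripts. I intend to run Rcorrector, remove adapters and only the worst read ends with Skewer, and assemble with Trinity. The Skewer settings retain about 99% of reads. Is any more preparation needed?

Your preparation is fine, so go ahead. The deciding detail is that you are assembling with Trinity.

Gentle trimming becomes a hazard with SOAPdenovo-Trans at k = 25, where it can cut BUSCO gene recovery roughly in half. For that program I would follow correction with a Q15 sliding window and accept losing almost a quarter of the reads. On such input it can even rival Trinity, using k = 21 or multiple k-mers. Trinity, like Trans-ABySS, tolerates lightly trimmed reads and usually recovers slightly more genes from them. Harder trimming would buy you a cleaner assembly at a small cost in the completeness you want.

1. Run Rcorrector on the raw files, and archive the originals for any later variant work.
2. Run Skewer with your present settings and the adapters for your kit.
3. Assemble with Trinity. Try both pooling the libraries and assembling them separately before merging and clustering, then compare complete and duplicated BUSCO genes.
4. Record open reading frame content and the fraction of reads mapping back as routine quality checks.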